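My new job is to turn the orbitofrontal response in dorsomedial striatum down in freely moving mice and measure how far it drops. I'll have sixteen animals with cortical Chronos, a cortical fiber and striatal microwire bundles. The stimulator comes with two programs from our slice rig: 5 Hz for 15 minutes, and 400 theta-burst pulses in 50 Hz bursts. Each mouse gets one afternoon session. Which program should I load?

Neither is a good bet. In this awake preparation, a session of either leaves the field potential about where controls sit, though small effects aren't excluded. I don't know why. What does lower it substantially is sustained 60 Hz, whether through its pattern or its sheer number of pulses.

So I need a third program. It will run half an hour of 15 ms probes at 0.2 Hz, two five-minute 60 Hz blocks with a 14-minute gap, and another half hour of probes. I'll set power for a reliable response, within 8–30 mW.

I shouldn't write off slice protocols generally. Related ones work in other circuits in awake mice, and results vary by lab, which is also a reason to check mine. Half my animals will get probes alone on the same schedule. I'll average wires per mouse and estimate the group difference with a confidence interval.

Calling the drop synaptic would require checking evoked cortical spikes. For now, I'll program 60 Hz and report the change in response size.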